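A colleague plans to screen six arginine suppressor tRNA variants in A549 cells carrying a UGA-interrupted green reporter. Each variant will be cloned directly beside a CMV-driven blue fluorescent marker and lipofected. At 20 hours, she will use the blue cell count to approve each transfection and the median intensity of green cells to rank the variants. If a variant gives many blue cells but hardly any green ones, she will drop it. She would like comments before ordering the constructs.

A Pol II marker placed beside a suppressor tRNA gene sharply reduces the proportion of lipofected A549 cells that show readthrough. With CMV at 20 hours, marker-positive cells are about as numerous as with a marker-only plasmid, and the remaining responders are about as bright as with a tRNA-only plasmid. The plan relies on exactly the two readings that conceal the loss, and its rule for dropping variants could discard a good tRNA.

The essential revision is to test constructs beside matching plasmids that lack the whole blue marker cassette. She should use the same number of plasmid copies within each pair and add promoterless filler until the total DNA is equal. At 20 hours, she should calculate the percentage of all live cells that are green, without first selecting blue cells. A quick look at 12 hours is no substitute, because the CMV deficit grows over the following eight hours.

Where the marked construct gives fewer responders, her first move should be to try the tRNA-only plasmid with a separate blue marker plasmid. She must then check the green percentage against the tRNA-only wells, because this arrangement isn't established to restore output. For example, marker expression might compete for cellular resources, which it would also do from a second plasmid. Some blue cells may also lack the tRNA plasmid, so the denominator should remain all live cells.

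I would not spend cloning time on inverting the marker or replacing CMV with EF1a. The loss is similar in tandem and convergent orientations, and it is large with either promoter.

A combined construct remains usable if it produces enough green cells for the screen. My recommendation is to order the marker-free partners now, size the screen by the expected number of green cells, and reject no variant until it has been read without the marker.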